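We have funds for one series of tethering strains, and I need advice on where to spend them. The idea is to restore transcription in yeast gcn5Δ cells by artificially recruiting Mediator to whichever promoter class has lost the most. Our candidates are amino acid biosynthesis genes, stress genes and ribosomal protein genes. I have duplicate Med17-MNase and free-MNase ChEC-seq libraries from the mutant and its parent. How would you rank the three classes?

A quick ranking by fusion over free MNase could send you to rescue promoters that never lost Mediator. Removing Gcn5 may alter both expression of the control enzyme and its access to DNA. Wherever control signal alone rises fourfold, log2 enrichment drops by two units. Equalizing read depth does not reliably prevent this.

Before ranking anything, blot both proteins in parent and mutant and superimpose the scaled free-MNase profiles. A difference in either check means you should measure each promoter against its own gene's transcription end site in the same library. That nucleosome-depleted DNA went through the identical digestion. Because Gcn5 modifies chromatin, inspect those ends carefully: selective changes in their accessibility, or Med17 binding there, would rule this out.

If the ends are suitable, proceed as follows.

1. Fix the membership of your three classes in advance.
2. Total the signal over the 500 bp preceding each transcription start site, in the gene's orientation (U), and over 250 bp on either side of its end site (T).
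3. Put both in counts per million, averaging duplicates if they agree. Set a minimum T where their ratios turn erratic.
4. Compute E = log2(U/T), followed by D = E(gcn5Δ) − E(parent).
5. Give free MNase the same score in a separate panel, keeping it out of the Med17 arithmetic. Look for low, matching control values that parental Med17 clearly exceeds.
6. Test E between genotypes in each class with a Wilcoxon rank-sum test, and rank classes by median D.
7. Check that the order survives dropping end windows that overlap bound neighboring promoters.

Choose the class with the most negative D whose control does not shift comparably. If the mutant contains less fusion protein, a decrease remains ambiguous. This score has had little testing and is unvalidated for single genes, so run ChIP on your chosen promoters before building strains.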